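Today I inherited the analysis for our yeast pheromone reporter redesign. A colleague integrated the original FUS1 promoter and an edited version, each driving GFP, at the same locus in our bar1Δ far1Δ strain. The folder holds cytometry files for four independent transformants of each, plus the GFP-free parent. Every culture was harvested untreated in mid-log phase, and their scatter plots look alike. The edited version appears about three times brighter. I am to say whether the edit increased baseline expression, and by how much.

I should use the ordinary ratio of background-subtracted fluorescence between the two constructs.

A threefold difference in a mating reporter does make me pause. When pheromone-treated cells are compared with untreated ones, reporter protein per cell can climb three- to fourfold in sensitized strains irrespective of promoter. The climb depends on dose and Ste12, just as real induction does, and far1Δ cells still show it. For that comparison, I would divide by side scatter and check constitutive promoters.

These cultures, however, were all untreated. They share a background and an integration site, so neither set has had its pathway stimulated relative to the other. Their similar scatter fits that. The cause of the general boost is absent, and I can proceed as usual.

1. I will confirm that the files share detector settings and that the signals are on scale.
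2. I will exclude debris and clumps with one set of gates, then inspect each histogram for a single peak.
3. I will take each culture's median GFP on a linear scale and subtract the parent's median to obtain F. The original construct needs to sit clearly above the parent, since a denominator near zero would make the ratio unstable.
4. I will compare the transformants within each construct. If one is unusually bright, I will ask for its copy number to be checked.
5. I will average log F for each construct and calculate the difference with a confidence interval, treating transformants as the replicates. Converting back gives F(edited)/F(original) and its interval.
6. I will report that ratio with the individual values and growth conditions.

If the interval lies clearly above one, I will conclude that the edit raised baseline reporter expression by the estimated factor. The files already in the folder are enough for that calculation.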